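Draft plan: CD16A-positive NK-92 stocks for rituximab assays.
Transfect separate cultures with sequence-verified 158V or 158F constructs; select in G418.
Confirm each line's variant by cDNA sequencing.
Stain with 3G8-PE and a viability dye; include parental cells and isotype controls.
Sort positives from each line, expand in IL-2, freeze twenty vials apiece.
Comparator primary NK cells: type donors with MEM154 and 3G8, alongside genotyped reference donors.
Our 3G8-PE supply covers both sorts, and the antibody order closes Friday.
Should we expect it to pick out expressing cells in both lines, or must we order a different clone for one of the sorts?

Parental NK-92 cells have essentially no surface CD16, so a cell emerging from G418 selection should bind 3G8 specifically only if it displays the introduced receptor. Some resistant cells will express little or none, and the sort is there to remove them. The parental and isotype controls establish the background, while the viability dye excludes dying cells that take up antibody nonspecifically.

When the antibody reaches the receptor, what matters is whether residue 158 alters its epitope. The V and F forms differ in affinity for IgG Fc, and 3G8 blocks Fc binding, which makes the concern reasonable. However, 3G8 recognizes CD16 through its antigen-binding site and stains both forms well. The clone that depends strongly on this residue is MEM154, which binds 158V and reacts poorly with 158F. It would be a bad choice for sorting the F line, but it appears only in donor typing, where that preference is useful and 3G8 supplies the measure of total CD16. The genotyped reference donors anchor that comparison. Nor does the sort need to tell the variants apart, because the cultures are separate and each is confirmed by cDNA sequencing. Recognition of CD16B by 3G8 is also irrelevant, since there are no neutrophils in these cultures.

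While the stained cell waits for the sorter, bound antibody could trigger some signaling and receptor shedding. That applies to both variants, is limited by ordinary cold staining, and gives no reason to use a different clone for one line. After collection, the cell divides repeatedly in IL-2, losing the bound antibody and making fresh receptor, so 3G8 should be long gone before it could obstruct rituximab binding. The lines may end up with different receptor levels, but changing the sorting clone would not prevent that.

You should expect 3G8-PE to pick out expressing cells in both lines. Use your existing supply for both sorts, with no additional clone in Friday's order.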